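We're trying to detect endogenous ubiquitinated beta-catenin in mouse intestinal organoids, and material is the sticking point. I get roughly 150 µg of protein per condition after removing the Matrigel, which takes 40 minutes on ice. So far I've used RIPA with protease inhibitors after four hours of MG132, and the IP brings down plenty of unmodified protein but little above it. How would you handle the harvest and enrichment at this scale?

Skip the 40-minute recovery, which gives deubiquitinases time to strip your signal. Rinse the domes, break them up in cold PBS with 20 mM NEM, spin briefly, and boil in 50 to 100 µl of 1% SDS. Shear, then dilute tenfold into Triton buffer with fresh NEM.

Enrich with 10 to 20 µl of TUBE beads and blot for beta-catenin, so unmodified junctional protein doesn't dominate. Check their SDS tolerance, or lyse directly in Triton with NEM. Pool towards 500 µg if the pilot is faint.

Keep the MG132, but withdraw Wnt, R-spondin and especially CHIR beforehand if your experiment allows, since they suppress beta-catenin ubiquitination. Confirm the smear collapses with USP2. If it stays undetectable, blot phospho-Ser33/37/Thr41 beta-catenin as an indirect readout.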